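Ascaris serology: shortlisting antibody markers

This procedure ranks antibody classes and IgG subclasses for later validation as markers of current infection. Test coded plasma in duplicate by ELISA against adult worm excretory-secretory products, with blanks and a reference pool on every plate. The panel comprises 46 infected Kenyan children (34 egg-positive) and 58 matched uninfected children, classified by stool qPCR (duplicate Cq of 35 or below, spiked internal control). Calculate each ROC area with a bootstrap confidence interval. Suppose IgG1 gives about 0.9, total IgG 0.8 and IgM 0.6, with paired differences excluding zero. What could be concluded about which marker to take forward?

The ranking depends first on who counts as infected. Twelve of the 46 cases, about 26%, are qPCR-positive without visible eggs. They probably have lighter infections and might have weaker antibody responses, but microscopy readily misses light infections, so including them suits a marker of current infection.

Their influence can be sized because, against the same controls, the overall ROC area is the weighted average of the two subgroups' areas. If IgG1 scored 0.95 in the 34 egg-positive children, it would need about 0.76 in the other twelve to give 0.9 overall. That would alter the apparent accuracy only modestly. For these twelve to create the entire 0.1 lead over total IgG, IgG1 would have to outperform it by roughly 0.38 among them while merely tying in the egg-positive children. That is unlikely for two overlapping measurements, since IgG1 makes up much of total IgG.

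Saturation could also penalise total IgG if strong samples reached the top of the assay range. However, ROC areas depend on rank order, so compressing high readings costs little unless many uninfected children also reach the plateau. Nothing given suggests this, and the raw absorbances would reveal it.

Antibodies can persist for months after worms are cleared, and other helminths can induce cross-reactive responses. However, matched uninfected children are the appropriate comparison for this problem, and any such background in them is already counted in the ROC areas. It may limit performance elsewhere without invalidating this shortlist.

IgG1 is therefore the marker to take forward. An area of 0.9 means that a randomly chosen infected child outranks an uninfected one about nine times in ten, and the paired differences support its advantage over total IgG and the weakly discriminating IgM. Independent validation should establish sensitivity and specificity at a fixed cutoff, including performance in light infections and after treatment.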